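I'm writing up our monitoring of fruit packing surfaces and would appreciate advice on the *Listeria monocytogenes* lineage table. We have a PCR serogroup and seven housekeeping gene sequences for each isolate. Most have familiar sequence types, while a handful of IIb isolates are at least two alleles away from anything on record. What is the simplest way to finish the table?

People normally translate IIb into lineage I, but its marker, ORF2819, also turns up in lineage III, which can be frequent in packinghouses. Look up the lineages of your familiar types and leave the handful unconfirmed, since novelty alone settles nothing. Make a neighbor-joining tree from their aligned, concatenated genes alongside references for lineages I to IV. Fill in the table from clear clusters, and get genomes for any doubtful placements. Wherever the two methods disagree, trust the phylogeny and show IIb separately as a PCR result.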